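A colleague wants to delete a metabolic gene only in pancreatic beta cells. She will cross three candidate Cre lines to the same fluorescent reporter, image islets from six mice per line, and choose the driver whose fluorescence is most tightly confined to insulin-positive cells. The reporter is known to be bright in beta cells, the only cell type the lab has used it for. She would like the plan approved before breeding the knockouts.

The images can show that a driver reaches beta cells. To show that it spares alpha, delta or other cells, the reporter must be able to display those cells after recombination, and the plan does not establish that.

In the mouse olfactory bulb, a tet-responsive reporter labels some neurons brightly while barely showing neighbors captured by the same drivers. A Cre reporter in the pancreas need not share that weakness. If it did, however, all six mice would look equally clean, and the knockout could affect cells she believed were untouched.

She should first cross the reporter to a driver known to recombine in the cells she wants to exclude, such as a ubiquitous Cre. She can then identify those cells by hormone staining and image them at the planned settings. Clear fluorescence there would make its absence with a candidate driver evidence of selectivity. If any type stays faint, she should retest the candidates at the same age with a second reporter that displays it.

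Approve the imaging with this control added, and choose the driver afterward.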